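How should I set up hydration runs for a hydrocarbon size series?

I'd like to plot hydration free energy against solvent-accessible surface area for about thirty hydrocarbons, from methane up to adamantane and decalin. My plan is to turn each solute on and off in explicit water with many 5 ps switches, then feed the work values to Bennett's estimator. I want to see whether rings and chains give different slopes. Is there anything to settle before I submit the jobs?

Best answer: Replace the usual linear coupling with enveloping distribution sampling (EDS) at negative smoothness. In hydration switches this quick, it nearly always dissipates less, averaged over insertion and removal, mostly because the cavity opens sooner and more gently. Linear coupling can cost an extra 2 kJ/mol or so in error. Bulky molecules have the most to gain, so the choice could affect your slopes.

Keep soft-core Lennard-Jones and electrostatics on. For each hydrocarbon, simulate the decoupled state A and the coupled state B, and record the mean μ and standard deviation σ of U_B−U_A in each. Then run λ between 0 and 1 with:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

E = (1−λ)μ_A + λμ_B

s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B)

The −10 is a reasonable first choice, though it may not be the best. Add μ_B to each A-to-B Bennett estimate, or every point on your plot will carry its own artificial shift.

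The two couplings are equally accurate by 10 ps. Since you're planning on 5 ps, submit the whole series with EDS.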